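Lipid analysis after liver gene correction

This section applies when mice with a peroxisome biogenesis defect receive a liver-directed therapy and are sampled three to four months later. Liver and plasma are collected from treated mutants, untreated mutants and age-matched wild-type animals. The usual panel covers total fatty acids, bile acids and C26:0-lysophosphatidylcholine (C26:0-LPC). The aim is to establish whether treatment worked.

1. List each assay's pool, sources and turnover, because lipids sharing a fatty acid can respond differently.
2. Predict unchanged C26:0-LPC in liver and plasma, because this minor pool can persist while total hepatic C26:0 normalizes.
3. Judge efficacy by hepatic total C26:0, phytanic acid and C27 bile acid intermediates, because these respond. Calculate rescue as (untreated − treated) / (untreated − wild type).
4. Check editing, ABCD3 and histology, because these expectations come from one mouse model. If everything else recovers, high C26:0-LPC does not show failure.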